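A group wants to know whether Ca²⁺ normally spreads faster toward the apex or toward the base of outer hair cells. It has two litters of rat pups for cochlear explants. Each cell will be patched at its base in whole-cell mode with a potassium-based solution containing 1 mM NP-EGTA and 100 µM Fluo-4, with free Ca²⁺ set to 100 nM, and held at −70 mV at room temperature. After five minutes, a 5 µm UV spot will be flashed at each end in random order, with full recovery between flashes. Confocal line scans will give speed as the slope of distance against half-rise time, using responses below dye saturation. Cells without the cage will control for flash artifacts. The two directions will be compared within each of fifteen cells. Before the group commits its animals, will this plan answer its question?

Comparing directions within a cell removes much of the variation between cells, and random order with full recovery handles carryover. The cage-free controls address flash artifacts, while avoiding saturation keeps half-rise times interpretable. Fifteen cells could well give a precise comparison. Whether it describes normal spread depends on what carries and captures Ca²⁺ during the recording.

In an intact cell, that is largely decided by native buffers, pumps and organelles. Outer hair cells acquire unusually large amounts of oncomodulin as they mature, and a small soluble protein of this kind can begin to wash out within minutes of break-in. Meanwhile, the pipette supplies a powerful buffer of its own. NP-EGTA has a dissociation constant near 80 nM, so at 100 nM free Ca²⁺, roughly 0.4 mM remains unoccupied. Outside the flash spot, that intact cage can capture released ions within a fraction of a millisecond, typically less than a micrometer from where they started. Fluo-4 adds another fast, mobile carrier.

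Spread over many micrometers would therefore depend heavily on diffusion of the added chelators and their exchange of Ca²⁺. They could carry it past mitochondria and fixed binding sites that normally slow it more in one direction, erasing a real difference. The pipette could also create a difference, because it always sits at the base, removing released Ca²⁺ and supplying fresh buffer beside just one of the flash sites. Pairing cannot cancel an influence tied to direction, and cells without the cage have no released Ca²⁺ with which to test it. Neither equal nor unequal speeds would have a clear physiological meaning.

The size of the distortion is uncertain, but the concentrations give strong reason to expect one, and the litters should not be committed to this plan. A few explants should first be used to pilot unpatched cells, lightly loaded with membrane-permeant cage and dye. Because these also buffer Ca²⁺, the remaining animals should follow only if the directional comparison holds steady as loading is reduced.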